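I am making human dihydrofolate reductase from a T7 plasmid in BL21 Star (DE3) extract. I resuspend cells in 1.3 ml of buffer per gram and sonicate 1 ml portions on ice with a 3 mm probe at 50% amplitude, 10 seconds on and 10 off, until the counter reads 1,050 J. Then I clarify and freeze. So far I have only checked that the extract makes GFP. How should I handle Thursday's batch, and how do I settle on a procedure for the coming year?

Your dose is 1,050 J divided by 1 ml, about twice the optimum of 540 J/ml for that setup. Freezing straight after clarification works for BL21 Star at the optimum. At your dose, extract loses activity, and a warm incubation called run-off helps bring it back, even with a T7 promoter.

On Thursday, preferably stop at 540 J. Add DTT to 3 mM, clarify at 12,000 × g for 10 minutes at 4°C, and flash-freeze. For any tubes taken to 1,050 J, incubate the clarified supernatant for one hour at 37°C, repeat the spin, and flash-freeze the new supernatant.

For the permanent procedure, vary the factors together, because testing run-off at a single energy would hide the change in its effect.

1. Harvest cells in both exponential and stationary phase.
2. Sonicate portions from each harvest at 270, 540, and 1,070 J/ml, then add DTT and clarify as above.
3. Divide every supernatant between direct freezing and run-off with a second spin, giving twelve extracts.
4. Express your reductase in each, in triplicate, for 20 hours at 30°C. Measure its soluble yield, since GFP can favor a different extract.
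5. For each harvest and dose, divide the yield with run-off by the yield without it. Expect values above one at the highest dose.
6. Run an ANOVA that includes the interaction between energy and run-off.
7. Pick the most productive combination and confirm it in an independent preparation.

Optimal energy without run-off is the likeliest winner, as the rescue can be incomplete. The evidence for it is narrow and supports its direction better than its size, so let your own yields decide. Record dose and treatment as a pair in the protocol, and recalibrate if the probe or volume changes.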